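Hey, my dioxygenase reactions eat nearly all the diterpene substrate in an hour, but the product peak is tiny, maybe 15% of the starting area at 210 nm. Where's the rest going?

It may not be missing. At 210 nm you mostly see double bonds, so a product that has lost one, or lost conjugation, can look tiny. Check by LC-MS for extra products, and quantify by CAD, ELSD or NMR with an internal standard.

Next likeliest is substrate precipitating or sticking to plastic. Compare boiled enzyme at zero and 60 minutes. If substrate disappears there too, use glass, less substrate and about 5% DMSO.

Product could also be decomposing or escaping your workup. Sample at 5, 15 and 60 minutes, and if it rises then falls, stop earlier and cut iron to about 10 µM. Extract any protein pellet with methanol, inject any leftover aqueous layer, and check the solvent front and column wash.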